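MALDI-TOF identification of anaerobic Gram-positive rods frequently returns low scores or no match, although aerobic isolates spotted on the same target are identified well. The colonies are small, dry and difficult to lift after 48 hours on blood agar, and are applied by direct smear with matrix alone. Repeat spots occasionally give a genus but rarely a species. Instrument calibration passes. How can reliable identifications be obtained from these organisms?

The most likely problem is poor protein extraction, because these rods have thick walls and dry colonies transfer badly. Start with on-target formic acid treatment. Spread a thin film from several identical colonies, add 1 µL of 70% formic acid (or the manufacturer's reagent), let it dry, then add 1 µL of HCCA matrix. Spot in duplicate or triplicate.

Too little biomass is the next possibility. Subculture heavily onto fastidious anaerobe agar or Brucella blood agar with haemin and vitamin K, and incubate anaerobically for three to five days. Harvest from the confluent area of a pure plate, avoiding agar, which suppresses the signal. A slightly moistened toothpick helps lift crumbly colonies.

If scores stay low, use a tube extraction. Suspend one or two 1 µL loopfuls in 300 µL of water, add 900 µL of ethanol, and centrifuge at about 13,000 g for two minutes. Remove all the ethanol and air dry the pellet. Resuspend in 10 to 25 µL of 70% formic acid, using less for small pellets, then add an equal volume of acetonitrile. Centrifuge again, spot 1 µL of supernatant, dry and overlay with matrix. For clumps that will not disperse, add a minute or two of bead beating.

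The spectra show which problem remains. Few or weak peaks indicate inadequate material or extraction, whereas strong, reproducible spectra without a match suggest a library gap, once a mixed culture is excluded. Update the database and check its coverage of Actinomyces, Schaalia and related genera. Running a known Actinomyces strain by all three preparations will quickly show which is needed routinely.

On a Bruker system, 2.0 is the conventional species threshold. A lower cutoff of 1.7 or 1.8 often works for this group, provided replicates agree, the next species is clearly separated and it is validated locally. Important isolates that remain unidentified should go for 16S rRNA gene sequencing.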